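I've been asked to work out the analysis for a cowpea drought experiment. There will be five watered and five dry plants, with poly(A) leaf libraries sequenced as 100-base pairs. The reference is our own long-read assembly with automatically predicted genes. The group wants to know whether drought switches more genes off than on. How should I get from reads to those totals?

I'll be counting units that software has declared to be genes. If a set of those units all pick up one unwanted material, they amount to a single measurement with many votes. Stricter statistics won't help when that measurement really differs between groups.

Residual rRNA is the likely candidate, since its genes are highly repeated and poly(A) selection leaves some behind. Soybean's Wm82.a2 annotation carries dozens of ribosomal DNA segments as ordinary genes. They can withstand significance, fold-change, abundance and splice-variant filters and contribute a quarter to a third of one direction, possibly because carryover differs. I don't know that our cowpea annotation has any. If it does, and dry leaves give less rRNA, I'd exaggerate the shutdown.

I'll settle that first by intersecting our gene coordinates with barrnap predictions and comparing transcripts with nuclear, chloroplast and mitochondrial rRNAs. Anything near 90% identity over 100 bases gets inspected, and clear matches get flagged. I'll also plot the share of rRNA reads in each library by treatment and extraction batch. With no such models, or low and even shares, I expect little effect. Any flagged models come out before normalization and testing, and the group gets the on and off totals with the rDNA contribution shown separately.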